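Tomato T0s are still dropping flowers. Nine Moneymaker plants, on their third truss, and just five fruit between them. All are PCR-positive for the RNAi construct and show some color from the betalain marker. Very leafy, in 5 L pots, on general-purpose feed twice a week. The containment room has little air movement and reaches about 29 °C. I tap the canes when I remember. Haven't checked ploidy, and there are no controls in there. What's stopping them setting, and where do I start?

My best bet is poor pollination, made worse by heat and too much nitrogen. Tomatoes need vibration to shed pollen, and 29 °C is marginal, especially with warm nights. Start by holding an electric toothbrush behind each open flower for a couple of seconds, daily in late morning.

Catch some pollen on a dark slide as you go. Germinate it for two to three hours in 10% sucrose with 100 mg/L boric acid and 300 mg/L calcium nitrate, ideally beside pollen from a healthy tomato grown elsewhere. Plenty of tubes means delivery is probably the problem, and ovaries should swell within ten days of buzzing.

If pollen is poor or flowers keep dropping, work through these in order:

- Heat damages developing pollen. Aim for 23 to 25 °C by day, 17 to 19 °C at night and 60 to 70% humidity, with a fan if containment allows. Give new flowers two to three weeks to improve.
- Excess nitrogen and low light favor leaves over fruit. Switch to high-potassium tomato feed, remove side shoots, space the plants under good light and water evenly.
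- Tissue culture often produces tetraploids, though probably not nine out of nine. Use flow cytometry or compare guard cell chloroplast counts with a seed-grown plant, and prioritize the diploids.
- The construct could reduce fertility, particularly if your RNAi target acts in flowers. Check whether the strongest knockdowns have the worst pollen. I'd only suspect the marker if the reddest plants do worst.

Sow wild-type Moneymaker now as a control and crossing partner. If set is still poor in three weeks, cross both ways with any healthy diploid tomato. Seed set only with donor pollen points to male sterility, and also rescues the line, with about half the progeny inheriting a single-locus insert.

Meanwhile, save seed from those five fruit and root a side shoot from each plant so you can't lose an event.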